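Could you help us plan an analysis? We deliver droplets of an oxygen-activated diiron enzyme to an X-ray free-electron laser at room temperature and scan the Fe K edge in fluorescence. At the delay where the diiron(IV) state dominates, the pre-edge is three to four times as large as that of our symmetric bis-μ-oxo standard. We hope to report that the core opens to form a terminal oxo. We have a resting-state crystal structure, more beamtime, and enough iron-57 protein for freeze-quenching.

So far, you can report that at least one iron is strongly distorted from centrosymmetry. On any instrument, pre-edge intensity reflects 3d–4p mixing, which short, uneven bridging bonds also promote. A distorted closed core can have about four times the calculated area of a symmetric one, as much as an open core. Steps 2 and 3 will therefore decide the matter, and no area calculation can stand in for them.

1. Build symmetric closed, distorted closed, and open QM/MM models inside your protein. Vary terminal protonation and hydrogen bonding, since both alter intensity.

2. Collect EXAFS on the same intermediate and compare its Fe–Fe distance with each model. Expect roughly 2.8–3.0 Å for closed cores and at least 3.2 Å for open ones.

3. Freeze-quench the labeled protein for Mössbauer spectroscopy, confirming that you have trapped the same species. Simulate each candidate with both of its calculated isomer shifts, good to about 0.1 mm/s, and the experimental quadrupole splitting, because calculated splittings are less reliable. An intense closed core may have shifts well over half a millimeter per second apart, against a quarter or less for open cores. One narrow doublet counts against the distorted closed model. Two doublets do not prove it, since open cores can have unequal irons too.

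4. Calculate pre-edges by TD-DFT. Compare shape, intensity-weighted energy Σ(fE)/Σf, and area kΣf, where f is oscillator strength and E is transition energy. Fit k and the energy shift to known complexes treated identically, and allow at least 10% error in area.

Assign a structure only if one candidate fits everything. Your strong pre-edge would support opening if the irons also prove similar and far apart. The fourfold figure has a narrow computational basis and says nothing about how common such closed cores are, so recalculate these ranges for your ligands and spin state.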